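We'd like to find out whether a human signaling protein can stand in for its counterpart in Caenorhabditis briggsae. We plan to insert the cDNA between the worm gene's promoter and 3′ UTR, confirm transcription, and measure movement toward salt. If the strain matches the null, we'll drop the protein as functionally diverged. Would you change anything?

Don't drop it on that evidence. In C. elegans, transcribed human PTEN at daf-18 can fail in your design, yet rescue at least partly with the native promoter, GFP::T2A, cDNA, unc-54 3′ UTR and a retained selection cassette. Which element matters is unknown, so start with them all. Your gene and species differ, so check reference rescue beside same-day wild type and a matched null. Should the verified, transcribed knock-in still fail, overexpress the cDNA from an extrachromosomal array in the null's relevant tissue before judging the protein.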